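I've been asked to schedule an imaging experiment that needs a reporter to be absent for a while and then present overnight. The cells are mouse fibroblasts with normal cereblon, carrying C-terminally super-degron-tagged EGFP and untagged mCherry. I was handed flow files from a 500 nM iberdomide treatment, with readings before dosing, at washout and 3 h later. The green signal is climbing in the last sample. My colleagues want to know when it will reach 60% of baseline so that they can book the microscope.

The usual move would be to fit a rising curve and read off the crossing time, but at this dose the curve won't keep rising. After 100 nM or more, I should expect the 6 h value to be below the 3 h value. These files stop just before the trouble would show, so I can't base a booking on them.

Could I just rinse again? A second wash at 2 h shouldn't be expected to help. Drug lingering in the cells might be responsible, though that is unproven, and harsher washing is untested.

What I need to change is the concentration. At 10 nM, normal mouse cereblon already clears the reporter with a half-life of about half an hour. Going higher only removes a few more percent of baseline.

I'll treat for 6 h at 10 nM, with 1, 3 and 30 nM alongside because I don't know this line. I can't assume 30 nM will recover, as the boundary between 10 and 100 nM is unknown. Each dose gets rinsed and moved to drug-free medium. I also need vehicle wells washed the same way and wells that stay in drug.

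I'll sample before treatment and at 0, 3, 6 and 24 h after washout, adding 1 and 2 h to locate the crossing. Calculating it from ordinary EGFP's day-long half-life would put it much too late.

For each sample, I'll take geometric means within the mCherry-positive gate, work out (EGFP − background)/mCherry, and divide by vehicle. I'll keep the lowest dose that gets the cells dark enough and holds near or above its 3 h level at both later times.

Provisionally, I'll suggest 10 nM with imaging from 3 h after washout. I expect about 70% then and about the same next day. I won't promise full brightness.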